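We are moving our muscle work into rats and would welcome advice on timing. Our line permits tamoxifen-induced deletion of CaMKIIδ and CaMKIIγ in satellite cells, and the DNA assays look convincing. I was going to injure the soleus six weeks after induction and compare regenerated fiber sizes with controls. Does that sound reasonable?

Six weeks may leave plenty of protein. In mice, CaMKII can linger in resting satellite cells for at least three months, which could conceal a defect. That evidence is preliminary and may not transfer, so blot freshly isolated rat satellite cells after tamoxifen.

If CaMKII is gone, keep your plan. Otherwise, injure the soleus in all groups to dilute it through proliferation, and allow full regeneration, piloting eight weeks. Verify protein loss in myoblasts from separate, similarly injured rats. Only then injure that soleus again, and size the fibers two weeks afterward.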